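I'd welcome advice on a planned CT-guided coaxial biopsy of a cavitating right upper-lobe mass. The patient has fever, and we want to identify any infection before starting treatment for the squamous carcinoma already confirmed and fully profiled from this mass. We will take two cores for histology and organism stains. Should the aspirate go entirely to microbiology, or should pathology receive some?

Giving a whole specimen to one laboratory means forgoing whatever another might find, and even an inferior test can catch what the preferred one overlooks. With an undiagnosed lung mass, that is the reason to fix some aspirate as a cell block: it detects certain cancers that cores miss.

The benefit depends on malignancy still being in question, or on needing more cells to characterise it. You have already confirmed and profiled this tumour. Benign cores would not overturn that diagnosis, and malignant cells in the aspirate would only repeat it.

Send it all to microbiology. Aspirate through the introducer after coring, and keep the material sterile and unfixed. Request bacterial cultures, including anaerobic, along with mycobacterial and fungal cultures, adding tuberculosis PCR if that infection is plausible.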